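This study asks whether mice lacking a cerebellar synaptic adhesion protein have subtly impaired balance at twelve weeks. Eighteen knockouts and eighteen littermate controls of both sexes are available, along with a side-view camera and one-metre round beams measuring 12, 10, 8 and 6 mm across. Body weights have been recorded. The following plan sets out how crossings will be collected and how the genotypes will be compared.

Beam performance is usually summarised by crossing time and slip count, which ignore how the animal travels. A mouse unable to walk a beam can sometimes crawl along it just as quickly, and its grip may plausibly limit slips too. We will therefore establish crossing style before interpreting either measure.

**Collection.** A pilot with controls will confirm that the beams run from easy to hard. After two training days, each mouse will make three filmed attempts per diameter, from widest to narrowest, with its abdomen and hind legs in view.

**Classification.** An observer blind to genotype will assign every attempt to one of three preset categories. Walking requires steps on the upper surface with the abdomen clear. Crawling covers abdominal dragging or gripping the sides. Failure covers falling, jumping and slipping so that rescue is needed.

**Main outcome.** Walking success equals walked attempts divided by all attempts, including failures. The mouse is the unit, and it counts as a walker on a beam if it walks most attempts. Fisher's exact test will compare walker proportions at each diameter, with significance at 0.05/4, or 0.0125. All diameters will be reported, as an effect could be confined to the intermediate beams or to the narrowest.

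**Times and slips.** Duration and hindlimb slips over the middle 70 cm will be presented for each style. Crawls will stay in, since they may come from the most impaired animals.

**Local check.** Masking has been shown in only one line, and results elsewhere are mixed, with some crawling lines also slower. We will compare crawled with walked durations on the same beam, which genotype averages cannot do for us.

**Confirmation.** We will assess weight and hanging wire performance as alternative explanations. A horizontal ladder will provide step lengths, interlimb coordination and CV2, calculated by averaging 2|b − a|/(a + b) across successive step times a and b.

**Interpretation.** More crawling at comparable speed will support a deficit hidden by altered strategy. A negative conclusion will require similar style, failures, slips and times on suitably demanding beams.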